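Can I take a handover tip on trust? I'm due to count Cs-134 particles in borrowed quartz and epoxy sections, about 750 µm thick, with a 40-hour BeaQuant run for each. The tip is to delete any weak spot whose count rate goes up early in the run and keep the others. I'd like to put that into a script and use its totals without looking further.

No, I can't use it unchecked, although it rests on a real effect. Surface air pockets in thick epoxy register as weak hotspots. Taken together, their counts increase over the first 4–10 hours or so and then hold, while long-lived particles count at a constant rate.

However, that is a difference between groups, and how well it sorts individual spots is still open. Nor can I assume that true grains stay flat in these mounts. The increase might come from charge collecting in the pockets, but it might come from the whole section charging, in which case my script could delete real particles. Keeping everything else is wrong too, because dust and electronic artifacts fade and would pass.

The best move is to ask the owner whether I may polish to below about 100 µm. That is no sharp cutoff, but pockets give hardly any false spots in sections so thin. If the answer is no, each run gets this treatment.

1. I'll export all timestamped events, without trimming the start as warm-up.
2. I'll lay an electron microscope image over the map to see which spots sit on voids, and confirm some particles by elemental mapping, since sorbed activity can be steady too.
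3. I'll select a few of those particles, making sure that some are faint, along with a few visible pockets distant from particles and one intact blank patch.
4. I'll make 25 bins of 96 minutes and plot, for each reference and candidate, the fraction of its total in every bin.
5. I'll inspect the references before judging any candidate, and flag fading spots as possible dust or electronics.

The script will therefore flag spots and leave deletion to me. Where the pockets rise and both particles and blank stay flat, I'll exclude rising spots as probable pocket artifacts. In any other run, I'll switch the rule off and report those spots separately as undecided.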